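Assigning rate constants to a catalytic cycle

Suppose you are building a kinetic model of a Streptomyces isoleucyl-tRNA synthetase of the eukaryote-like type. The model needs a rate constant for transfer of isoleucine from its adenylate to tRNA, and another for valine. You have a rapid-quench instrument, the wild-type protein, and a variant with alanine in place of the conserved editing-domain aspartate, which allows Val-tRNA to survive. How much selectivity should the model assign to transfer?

The customary approach divides wild-type isoleucine transfer by the variant's valine transfer, which counts any effect of the mutation as selectivity. In some isoleucyl-tRNA synthetases, this substitution slows steady-state isoleucine charging three- to fourfold, and in at least one eukaryote-like bacterial enzyme transfer slows about as much. Turnover cannot reveal whether yours does likewise, since another step limits it in wild type. Measure single-turnover transfer of both amino acids in the variant, fitting each to an exponential. Enter the variant's k(Ile)/k(Val) in the model as the inferred wild-type selectivity.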